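A geneticist would naturally assume that a DNA site needed for expression recruits an activator. Sometimes it only recruits a protein that restrains a repressor. The control region can still drive expression without that site, as becomes clear when the repressor's sites are removed too.

Users of yeast display meet another hidden brake. A receptor's outer region may reach the cell surface poorly until a short hydrophobic segment is trimmed away, probably because that segment causes aggregation. Either way, a retained part conceals what the rest can do.

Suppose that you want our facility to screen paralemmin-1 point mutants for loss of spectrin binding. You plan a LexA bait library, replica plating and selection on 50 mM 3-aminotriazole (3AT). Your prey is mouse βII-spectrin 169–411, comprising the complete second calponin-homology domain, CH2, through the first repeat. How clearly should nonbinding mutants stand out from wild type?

Your baseline depends on a fragment chosen for its structural neatness. Such a fragment may carry its own suppressor, lowering the signal before any mutation is made. Here the first CH2 helix is the counterpart of the repressor or hydrophobic segment, though it probably acts by masking. Expect even wild type to struggle, leaving harmless mutants looking like nonbinders.

For this pair, dropping the preceding CH1 domain is not enough, but deleting that helix too gives a strong signal. We recommend prey 185–411, even though it starts within CH2. Before submitting your library, test wild-type bait against both preys and empty vector on 0–200 mM 3AT, including 1, 2, 5 and 10 mM. Then screen with 185–411 at a concentration where wild type grows well and the controls do not.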